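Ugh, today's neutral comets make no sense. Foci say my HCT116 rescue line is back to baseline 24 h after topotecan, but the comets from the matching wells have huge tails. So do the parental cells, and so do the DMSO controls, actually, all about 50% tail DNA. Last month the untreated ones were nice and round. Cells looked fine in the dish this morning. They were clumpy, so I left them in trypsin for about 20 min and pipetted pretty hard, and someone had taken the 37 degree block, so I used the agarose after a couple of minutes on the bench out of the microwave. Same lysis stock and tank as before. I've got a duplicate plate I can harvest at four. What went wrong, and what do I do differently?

You most likely damaged the cells while making the slides. With 50% tail DNA in the DMSO controls, this run says nothing about repair and doesn't contradict your foci. Hot agarose is my first suspect, since it can still be above 60°C a couple of minutes out of the microwave. Long trypsinization and hard pipetting come second, and may have added to it.

Before four, melt low-melting-point agarose (check the bottle) and hold aliquots at 37°C for at least 20 minutes. A beaker of warm water with a thermometer will do. Chill your PBS, lysis solution and running buffer now.

Rinse the cells twice with calcium- and magnesium-free PBS, trypsinize for 3 to 5 minutes, and quench with serum-containing medium. Pipette gently a few times with a P1000, then remove any clumps with a 40 µm strainer or let them settle. Spin at about 200 g for 5 minutes, resuspend in cold PBS at 1 to 2 × 10⁵ cells/mL, and keep them on ice in dim light. Mix one part cells with ten parts agarose, spread immediately, and set at 4°C. Keep lysis and electrophoresis as they were last month.

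To identify the culprit, make two extra slides from DMSO cells, one with gentle harvesting and this morning's agarose timing, and one with long trypsin, hard pipetting and 37°C agarose. If you have an irradiator, a spare aliquot given about 20 Gy on ice makes a good positive control. Note the later harvest time too, since these cells will have had longer to repair than those scored for foci.

If the gently handled controls still have tails, make fresh lysis and running buffers, and check their pH and the voltage, usually about 1 V/cm. Casting spare slides today and putting them in fresh lysis solution would let you test that without growing another plate.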